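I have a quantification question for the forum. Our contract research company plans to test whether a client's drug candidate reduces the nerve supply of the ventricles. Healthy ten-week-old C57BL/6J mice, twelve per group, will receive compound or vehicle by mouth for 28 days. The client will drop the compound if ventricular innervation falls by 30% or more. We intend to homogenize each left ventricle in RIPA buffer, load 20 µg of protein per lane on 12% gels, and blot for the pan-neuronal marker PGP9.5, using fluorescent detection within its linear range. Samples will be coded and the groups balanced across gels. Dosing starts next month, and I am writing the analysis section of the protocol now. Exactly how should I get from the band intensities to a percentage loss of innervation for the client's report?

The obvious calculation is to normalize PGP9.5 to total protein and compare group means. Before calling that innervation, though, we need the band to track the amount of nerve.

Saturation, gel effects and observer bias are covered by the design. Hypertrophy could dilute nerve protein, but ventricular weights would reveal that. PGP9.5 can appear in stressed cardiomyocytes, and although these mice start healthy, the compound could induce it or alter the amount per axon.

What does homogenizing do? In sections, we recognize PGP9.5-positive nerves because they are bright, thin fibres. In a lysate, we add their signal to that of everything else. Axons make up a tiny fraction of the ventricle, and their cell bodies lie mostly outside it, so even faint expression in the far more abundant muscle, vascular and connective tissue cells could supply much of the band. PGP9.5 is the deubiquitinase UCHL1, which isn't exclusive to neurons, and nothing here establishes its neuronal share.

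That could change the decision. If, for illustration, half the band were neuronal, a true 40% loss would lower it by 0.5 × 40% = 20%, and the compound would wrongly pass. No loading control corrects that. Blotting tyrosine hydroxylase would be more selective, but would mainly report sympathetic fibres and a regulated enzyme.

So we can't get a defensible percentage loss of innervation from these bands alone. We should divide each background-subtracted band by its lane's total protein, scale to the same gel's vehicle mean, and report 100 × (1 − treated mean/vehicle mean), with a 95% confidence interval, as the reduction in ventricular PGP9.5 protein.

For the 30% decision, let's amend the protocol now to fix a standard midventricular slice before homogenizing the rest, and apply that formula to blinded measurements of PGP9.5-positive fibre length density, with one value per mouse. We can be confident that this is the sounder endpoint. We'd expect the blot to understate any real loss, though we can't say by how much.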